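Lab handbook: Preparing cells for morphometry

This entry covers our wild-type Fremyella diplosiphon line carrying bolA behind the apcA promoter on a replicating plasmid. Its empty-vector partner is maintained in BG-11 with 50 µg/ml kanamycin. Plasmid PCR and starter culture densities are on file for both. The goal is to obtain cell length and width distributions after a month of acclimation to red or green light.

Most people would give both strains 50 µg/ml, but the overexpressor may sustain under a tenth of that.

1. Use 3.5 µg/ml, with a backup at 2, because stronger selection probably raises plasmid copy number until BolA kills.
2. Subculture several times before acclimation, because initial growth can overstate the sustainable dose about fourfold.
3. Pellet samples at each transfer. Reject doses giving blue or pink supernatant, which signals lysis.
4. Before imaging, grow the control at the same dose and confirm elevated BolA by immunoblot, since weak selection can allow plasmid loss.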